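Acyclovir stops herpes-infected cells from accumulating extra transfer RNA, and so does deleting the viral polymerase. Yet a mutant unable to replicate for another reason still triggers the rise. The first two treatments possibly mislead because both cut viral RNA. Results with a common loophole count for little more than one result.

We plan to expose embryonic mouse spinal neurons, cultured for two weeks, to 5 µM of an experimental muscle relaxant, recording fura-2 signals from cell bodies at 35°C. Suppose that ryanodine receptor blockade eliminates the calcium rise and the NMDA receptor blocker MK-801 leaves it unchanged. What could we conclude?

| Part | Virus | Neurons |
|---|---|---|
| Agreeing tests | Drug and deletion | Two blockers |
| Possible loophole | Both lower RNA | Both sample somata |
| Tempting claim | Replication is required | Only stores contribute |

Cerebellar granule cells can show this pattern despite substantial NMDA receptor influx, probably in neurites. Whether spinal neurons do needs checking.

Conclude only that the somatic rise depends on stores, leaving receptor involvement elsewhere unresolved. To go further, add neurite and whole-field measurements across several concentrations, and assay ⁴⁵Ca uptake over ten minutes. After subtracting blocker-only controls, MK-801-sensitive uptake would implicate NMDA receptors despite the somatic result.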